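The biosensors Nb37 and KB1691 are meant to report activity of the signalling protein Gs in living cells. They also respond when the related Gq/11 proteins are activated, so receptors that engage both families appear to stimulate Gs more than they really do.

Automated scoring of dog mast cell tumours has a comparable weakness. Nuclei stained for the division marker Ki-67 are counted as tumour cells, although inflammatory and supporting cells also label. Each measurement pools several sources under one name.

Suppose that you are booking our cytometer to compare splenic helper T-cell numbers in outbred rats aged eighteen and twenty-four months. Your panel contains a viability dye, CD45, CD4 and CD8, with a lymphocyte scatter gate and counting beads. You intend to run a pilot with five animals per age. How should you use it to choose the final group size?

A sample-size calculation inherits whatever the gate contains, and this gate rests on one identity marker. B cells could contribute to it, as Gq/11 and inflammatory cells do to those other signals. Your mean and variance would then describe a mixture, and more animals would only sharpen an inflated count.

In young adult inbred rats, unlike mice, most marginal zone B cells are CD4-positive, while follicular cells are unstained. Nearly half are as bright as T cells, so a stricter intensity cutoff won't separate them. Suspect the same in your older outbred animals, and check in the pilot. Add CD3, CD45RA and HIS57, and see how many CD4-positive events are CD3-negative, CD45RA-positive and HIS57-bright at each age. Calculate group size from the variance of CD3-positive, CD4-positive counts alone.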